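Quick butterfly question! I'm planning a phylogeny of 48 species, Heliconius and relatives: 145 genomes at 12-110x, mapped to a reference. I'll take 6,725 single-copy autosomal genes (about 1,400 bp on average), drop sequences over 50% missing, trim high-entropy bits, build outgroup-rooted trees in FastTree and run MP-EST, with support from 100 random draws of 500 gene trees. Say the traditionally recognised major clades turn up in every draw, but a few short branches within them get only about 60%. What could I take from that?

MP-EST infers relationships from the frequencies of rooted triplets, treating the input gene trees as correct. Genes of about 1,400 bp will often misresolve short branches, so estimation error deserves consideration. Mostly, it evens out the competing triplet frequencies, shortening inferred branches and lowering support. Creating a false major clade in every draw would require a consistent bias across many genes, which ordinary noise is unlikely to supply.

Reference mapping could introduce a shared bias, since distant species lose more sequence. However, conserved coding genes and the missing-data filter limit this, and it is unlikely to reproduce the traditionally recognised groups by accident.

The reasonable conclusion is that the major clades are robustly supported across the sampled autosomal genes, while those few internal relationships remain uncertain. The 60% figure is the share of 500-gene analyses recovering a branch, rather than the share of genes supporting it or its probability of being true, and all 6,725 genes may resolve it more firmly. Such branches fit rapid divergence with incomplete lineage sorting, but gene-tree error and introgression can contribute too, and these support values alone cannot distinguish them.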